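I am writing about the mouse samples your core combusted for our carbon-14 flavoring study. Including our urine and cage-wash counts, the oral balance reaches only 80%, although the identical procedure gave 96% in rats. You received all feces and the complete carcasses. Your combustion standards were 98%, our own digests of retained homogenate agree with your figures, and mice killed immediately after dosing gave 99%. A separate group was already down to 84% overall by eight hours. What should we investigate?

Please investigate expired air first. Your controls largely clear dosing and combustion, and the early loss suggests mice exhale label that rats do not.

- Carbon dioxide is likeliest. Place two or three mice in sealed, flow-through cages immediately after dosing, with two serial 1 M sodium hydroxide traps. Sample at 1, 2, 4, 8 and 24 hours, letting chemiluminescence fade before counting.
- The flavoring or a volatile metabolite could also be exhaled. A charcoal trap upstream of the alkali will distinguish this.
- Label could evaporate from, or stick within, small dried urine drops. Leave radioactive mouse urine in an empty cage for eight hours and measure recovery. If it is low, chill the collectors and rinse more often with aqueous ethanol.

About 15 to 20% in the traps would close your balance.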